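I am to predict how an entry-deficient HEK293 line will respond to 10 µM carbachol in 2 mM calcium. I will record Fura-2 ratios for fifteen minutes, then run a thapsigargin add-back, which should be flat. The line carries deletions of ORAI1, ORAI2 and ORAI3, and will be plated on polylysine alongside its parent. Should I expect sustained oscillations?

Uneven dye loading hardly concerns me, since ratios largely cancel it. I do pause at treating a disabled pathway as zero, because an undemanding response can run on whatever activity survives. The supposedly kinase-dead K78I mutant of LKB1 still restores gene expression in tumour cells, probably for that reason.

The equivalent here would be a dominant-negative ORAI pore mutant. E106Q can flatten the add-back while HEK293 cells keep spiking, apparently on undetected influx, although it largely quiets HSG salivary cells. With that construct I would need a true zero for comparison.

But leakage through ORAI requires ORAI channels, and this line lacks all three isoforms. It is the very reference against which I would test a mutant. I will run the recording as planned, predicting repeated oscillations in most parental cells and a few store-fed spikes at most in the knockout.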